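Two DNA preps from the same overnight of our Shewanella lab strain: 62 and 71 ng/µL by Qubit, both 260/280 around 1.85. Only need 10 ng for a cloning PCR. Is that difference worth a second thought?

No, that's ordinary variation between preps, and both have a good 260/280. Use either one.

Dilute a little 1:10 in water or 10 mM Tris and add 1.5 µL, which gives you about 10 ng from either tube. Keep the other as a backup.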